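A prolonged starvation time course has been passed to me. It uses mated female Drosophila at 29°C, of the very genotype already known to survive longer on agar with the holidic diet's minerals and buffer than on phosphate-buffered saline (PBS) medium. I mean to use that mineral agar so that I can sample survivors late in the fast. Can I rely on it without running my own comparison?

Yes. My genotype, sex and temperature are those for which the gain is established. I can expect survival of up to about ten days, and PBS would cut that short.

I need 2% agar plus the holidic ions, trace metals and acetic acid buffer (10 kcal per litre of medium), with nothing else added.

Whether reserves are gone at death is a separate question on either medium, which I would answer by measuring triglyceride and glycogen in dying flies. I will skip the pilot, pour mineral agar, and sample fed flies and days 3, 5 and 7.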